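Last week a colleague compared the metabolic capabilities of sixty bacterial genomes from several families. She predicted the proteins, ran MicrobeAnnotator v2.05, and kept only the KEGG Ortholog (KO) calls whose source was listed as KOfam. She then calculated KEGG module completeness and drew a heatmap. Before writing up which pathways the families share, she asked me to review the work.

KO calls like these arise when proteins are scored against profiles, most of which carry a bit score threshold. Profiles built from very few sequences have none, and this MicrobeAnnotator version accepts any match to them, however weak. Her source filter therefore leaves false calls in place, and one can be enough to complete a short module.

My main request was that she list every KO without a numeric threshold in her KOfam release's metadata and delete those KOs from all sixty genomes. To restore a hit, she must show that it scores at least as well as the weakest sequence used to build the profile. Without that rescoring, dependent modules should be marked unassessed.

Hits meeting existing thresholds can stay. For unannotated proteins, she should collect unfiltered hits with e-values of at most 1e-5 and at least half the threshold score, assigning a KO only when they all agree. She can then redraw the heatmap from each protein's accepted hit with the lowest e-value and see which shared pathways survive.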